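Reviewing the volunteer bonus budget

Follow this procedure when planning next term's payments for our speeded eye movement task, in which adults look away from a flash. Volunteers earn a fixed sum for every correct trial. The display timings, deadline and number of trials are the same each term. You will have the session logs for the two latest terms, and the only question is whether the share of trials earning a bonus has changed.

Use ordinary percent correct for this review.

Averages mislead when they are read as a measure of one particular ability. People under a tight deadline look mostly toward a flash when they move about 100 ms after it, and recover shortly afterwards, so their scores reflect response timing as well as lapses. Projects that need to separate these must plot accuracy against flash-to-movement time for themselves, because results are not uniform across labs. The budget depends only on overall success in an unchanged task, and a miss goes unpaid whatever produced it.

1. Divide each volunteer's rewarded trials by all trials presented. This matches the way the bonus is earned.
2. Leave fast guesses in the count, since a lucky guess that earns a bonus costs as much as a considered response.
3. Compare the two terms' means, with a confidence interval calculated across volunteers, because trials from one person are not independent.
4. Report the change as a change in overall success, and set the budget from the current rate.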